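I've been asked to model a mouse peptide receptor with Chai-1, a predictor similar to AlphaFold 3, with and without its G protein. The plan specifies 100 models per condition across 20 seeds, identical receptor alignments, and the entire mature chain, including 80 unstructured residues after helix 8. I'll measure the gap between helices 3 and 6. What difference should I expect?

The usual worry would be one unrepresentative prediction, but 20 seeds should cover that.

What bothers me more is that my negative condition brings along something that might substitute for the thing I'm adding. If a response is already being driven from within, an outside push has little left to do. Snail neurons show this: inside a ganglion that makes nitric oxide, they barely respond to an extra dose, and blocking its production restores the response.

My extra dose is the G protein, and my local source could be those 80 residues, tethered beside its binding site. If they enter it, I'd expect the lone receptor to look rather open and the difference to be small. I could then wrongly report that it opens readily without help. I can't put a number on that, and I don't know whether Chai-1 behaves this way.

AlphaFold 3, at least, can thread a low-confidence tail into the effector cavity, probably biasing the helices outward. Hiding it in the viewer would undo nothing. I'll count insertions in the full-length models, then repeat both conditions with the input stopped just after helix 8. I'll make sure that helix survives and try a second endpoint. If the lone receptor narrows, the tail is implicated, and I'll report the difference from the shortened inputs.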